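A step intended to remove rubbish can also remove a particular class of the molecules under study. When worms are ground up without detergent, for example, a gentle spin takes down membranes with their bound proteins. A protein that moves into this fraction in a mutant looks scarcer on a blot of the supernatant, although its total has not fallen.

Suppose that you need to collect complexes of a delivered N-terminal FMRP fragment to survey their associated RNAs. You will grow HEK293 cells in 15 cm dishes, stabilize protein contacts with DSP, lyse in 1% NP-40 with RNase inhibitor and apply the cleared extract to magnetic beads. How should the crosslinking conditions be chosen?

Here too, only a supernatant is examined, so anything that changes sedimentation changes what seems to be present. DSP takes the place of the mutation, probably by binding large assemblies into networks. RNAs in those assemblies could be lost and scored as unassociated. The worm blot can be rescued by boiling whole animals, but bead capture needs soluble complexes, so prevent the loss at the crosslinking step.

For this fragment, allow roughly a hundredth of the standard dose. Most of it pellets at 0.5–1 mM, while 1–10 µM preserves solubility, a range that a short twofold series never reaches.

1. Take 10 µM as the provisional dose, and test 0, 0.5, 1, 5, 10, 25, 50 and 100 µM.
2. Treat washed cells in PBS for 30 minutes at room temperature, then quench for 15 minutes with 20 mM Tris, pH 7.5.
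3. Blot equal cell equivalents of reduced pellet and supernatant for the fragment and endogenous FMRP.
4. Select the highest dose before either pellet-to-soluble ratio climbs, and compare partner recovery with the uncrosslinked sample.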